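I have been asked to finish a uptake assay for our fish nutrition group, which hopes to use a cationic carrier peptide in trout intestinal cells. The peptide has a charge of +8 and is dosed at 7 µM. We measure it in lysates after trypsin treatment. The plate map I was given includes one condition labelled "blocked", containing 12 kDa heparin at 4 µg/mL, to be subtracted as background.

I cannot assume those wells are blocked. They hold 7/(4/12) = 21 peptides per chain, against roughly 55/8 ≈ 7 sites by charge. Excess peptide on long chains can boost uptake severalfold, probably through endocytosed aggregates. Yet low doses can also inhibit, and trout cells may behave differently, so I will titrate from 1 to 100 µg/mL, starting competition controls at 36 for threefold spare sites. If uptake rises, I will look for particles by light scattering, inhibition at 4 °C against cold peptide alone, and no boost with short fragments.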